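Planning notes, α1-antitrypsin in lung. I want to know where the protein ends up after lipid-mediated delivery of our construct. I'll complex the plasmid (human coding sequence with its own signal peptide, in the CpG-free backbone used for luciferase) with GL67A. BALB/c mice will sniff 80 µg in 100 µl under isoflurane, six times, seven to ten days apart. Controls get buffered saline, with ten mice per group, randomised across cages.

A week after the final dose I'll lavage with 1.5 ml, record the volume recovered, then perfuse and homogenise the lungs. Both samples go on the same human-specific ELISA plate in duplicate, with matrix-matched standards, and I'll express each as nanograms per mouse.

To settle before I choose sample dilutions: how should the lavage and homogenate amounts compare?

The protein has its own signal peptide, so I expect a large share in the lavage, probably as much as in the homogenate or more. It should leave a cell within roughly an hour or two but linger in lining fluid for many hours. The homogenate will still contain some, from protein in transit, the interstitium and fluid that one wash leaves behind.

Could unusually poor transfection with this plasmid mislead me? It would lower both amounts together, and each mouse supplies both samples, so their ratio would suffer only if readings approached the assay floor. The backbone and lipid are also the ones used for luciferase, and six doses even out the occasional bad sniff. I am asking where the protein goes, which doesn't require maximal expression.

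The expectation of secretion into the airspaces therefore holds. Lipid delivery gives modest yields and the wash dilutes heavily, so I'll run lavage neat and at 1:5, and homogenate at the lowest dilution its matrix allows, then multiply by each sample's volume.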